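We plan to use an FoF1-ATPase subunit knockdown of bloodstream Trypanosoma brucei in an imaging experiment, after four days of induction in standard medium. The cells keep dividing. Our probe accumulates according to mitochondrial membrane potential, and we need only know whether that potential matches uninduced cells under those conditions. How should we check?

Checking a depleted system by its output can mislead when reserves keep the output up. Yeast transport mutants, for example, can supply their peroxisomes normally thanks to surplus carrier protein. Your cells may equally hold their potential with most of the subunit gone, and an ATPase screen would need a challenge such as carboxyatractyloside to reveal that.

However, the error arises only if you infer healthy enzyme from normal potential. Your probe responds to the potential itself, however few complexes maintain it.

Use ordinary live-cell TMRE staining at a non-quenching concentration. Compare induced and uninduced cells on day four at matched densities, in your imaging medium, with an uncoupler control to define background.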